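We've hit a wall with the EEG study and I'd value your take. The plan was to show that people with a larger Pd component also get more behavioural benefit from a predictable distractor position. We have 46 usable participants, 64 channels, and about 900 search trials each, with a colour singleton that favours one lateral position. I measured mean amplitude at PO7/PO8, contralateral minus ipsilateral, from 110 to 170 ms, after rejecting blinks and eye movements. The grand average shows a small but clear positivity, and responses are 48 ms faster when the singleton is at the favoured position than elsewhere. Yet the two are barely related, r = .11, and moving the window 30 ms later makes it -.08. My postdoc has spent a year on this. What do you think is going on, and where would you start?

I suspect both difference scores are too noisy to correlate in 46 people. Your .11 has an interval of about -.19 to .39, so it's inconclusive, and the sign flip is unremarkable.

1. Start with split-half reliability for both measures, with and without bivariate outliers, which can inflate it. If each is .4, a true .5 appears as .2, requiring about 200 people.
2. Separate the Pd by favoured versus other lateral positions. Learning could reduce the need for reactive suppression, shrinking the Pd, so pooling may obscure a relationship.
3. Check that targets were on the midline, and compare favoured sides, since fixed hemispheric asymmetries won't cancel with unequal left and right trials.

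Keep the original window. If reliability holds and you have singleton-absent trials, also adjust for capture (other-position minus absent RT, from separate trials), since people who are captured less have less benefit to gain. If reliability is poor, your postdoc can still build a paper around the within-person location comparison and its development across blocks, which suits 46 people much better.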